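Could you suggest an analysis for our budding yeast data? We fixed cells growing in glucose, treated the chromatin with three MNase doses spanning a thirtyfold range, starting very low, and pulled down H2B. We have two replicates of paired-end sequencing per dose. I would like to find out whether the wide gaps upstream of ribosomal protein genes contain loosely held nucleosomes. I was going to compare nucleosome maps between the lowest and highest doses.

Start by extracting fragments under 140 bp from your lowest dose and scaling them to counts per million of that subset alone. Loosely held nucleosomes are cut internally even at that dose. Both of your planned maps would therefore miss them, and including every length would bury them under intact nucleosomes.

Process the other doses likewise, and scale the 140–200 bp fragments separately. Call peaks on the low-dose short track, requiring five fragments or more. Keep peaks that either avoid ordinary nucleosomes, mapped from pooled 140–200 bp fragments, or show at least fourfold more short than full-length normalized signal at that dose.

Then establish that they fade. Regress log2(short CPM + pseudocount) on log2(dose), using the median of sample medians as pseudocount, and remove the GC trend with LOESS. Look for strongly negative slopes within 200 bp upstream of your genes' start sites.

Those gaps should hold a short-fragment peak at the low dose that disappears at the high one. Your H2B pull-down ties it to histones, though it could represent a partly unwrapped nucleosome or a remodeling intermediate.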